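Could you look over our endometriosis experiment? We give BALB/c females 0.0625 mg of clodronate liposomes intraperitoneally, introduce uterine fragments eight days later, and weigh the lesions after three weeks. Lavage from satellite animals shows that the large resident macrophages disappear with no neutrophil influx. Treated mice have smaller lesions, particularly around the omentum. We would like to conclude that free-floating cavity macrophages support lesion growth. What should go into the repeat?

Your biggest difference lies beside the omentum, whose own macrophages may have been partly depleted. The liposomes also drain into the circulation and can remove most Kupffer cells at this dose. Quiet neutrophils tell you nothing about that spread.

Collect lavage, omentum and liver from both arms one day after dosing, on implantation day and at harvest. In the omentum, separate cells by CD102 before comparing TIM4, since most TIM4 normally sits in the CD102-positive subset. In the liver, count all F4/80-high, CD11b-intermediate cells, then calculate the share carrying TIM4. A restored total with a smaller share means replacement. Newcomers gradually gain TIM4, so use shielded chimeras to confirm late origins.

Most importantly, add a depleted group given 100,000–200,000 purified congenic cavity macrophages on day eight. Look for restored lesion growth and locate the donor cells, which can enter the omentum too. Until then, describe the effect as following depletion in several tissues.

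The evidence is limited to C57BL/6 mice and is indirect for the omentum, so your own tissue measurements matter.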